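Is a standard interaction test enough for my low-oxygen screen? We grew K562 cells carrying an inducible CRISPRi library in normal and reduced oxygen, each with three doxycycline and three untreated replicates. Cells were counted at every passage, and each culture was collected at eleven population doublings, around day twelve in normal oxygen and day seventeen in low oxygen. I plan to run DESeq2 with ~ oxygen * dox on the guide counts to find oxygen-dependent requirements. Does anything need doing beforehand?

Guide depletion accumulates over generations, and not always in a straight line. Escapers or count floors can flatten it, and slow knockdown can delay it. Screens collected after different numbers of doublings can therefore show spurious differences even after division by generations, which is the reason for converting counts to strain doublings and aligning them with cyclic LOESS.

You collected everything at eleven doublings, so that reason doesn't apply, and your model is fine as written. The extra five days simply let the slower cultures reach the same point.

Filter out guides with thin coverage in untreated cells, supply raw integer counts, and keep dox as a two-level factor. The interaction coefficient is then the difference in induction log2 fold change between oxygen levels. Testing it with lfcThreshold=1 and adjusted P below 0.05 asks for evidence of more than a twofold difference in depletion. Don't interpret guides with almost no reads in both treated arms. Check that independent guides against a gene agree, and retest your leading candidates in individual knockdown lines.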